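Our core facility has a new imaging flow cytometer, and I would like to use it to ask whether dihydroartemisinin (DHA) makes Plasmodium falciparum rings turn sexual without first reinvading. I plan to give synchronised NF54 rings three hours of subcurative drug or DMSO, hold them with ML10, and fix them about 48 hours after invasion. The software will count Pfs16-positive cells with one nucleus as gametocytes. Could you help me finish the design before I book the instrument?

Add a measurement of gametocyte development. DHA can enlarge the Pfs16-positive fraction in the exposed cycle without detectably adding gametocytes. Your nuclear mask may not help, because stalled asexual parasites can also have one nucleus.

1. Pick a dose that most parasites survive in an unblocked culture.
2. After washout on day 0, split each arm. Give ML10 only to the imaging aliquot, and keep the remainder in N-acetylglucosamine to stop asexual multiplication.
3. Record each arm's total parasitaemia on day 1, before schizonts rupture.
4. On day 4, count clearly D-shaped or elongated gametocytes per red cell on Giemsa smears, leaving out doubtful round forms.
5. Calculate percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia. Show gametocytaemia as well, since a smaller denominator alone raises the rate.
6. Smear both arms again later to catch delayed gametocytes.

Then compare the DHA-to-DMSO ratios from smears and cytometer. Evidence for the mismatch is limited, so this also checks it in your line. If only the cytometer ratio rises, report increased marker positivity with conversion unconfirmed.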